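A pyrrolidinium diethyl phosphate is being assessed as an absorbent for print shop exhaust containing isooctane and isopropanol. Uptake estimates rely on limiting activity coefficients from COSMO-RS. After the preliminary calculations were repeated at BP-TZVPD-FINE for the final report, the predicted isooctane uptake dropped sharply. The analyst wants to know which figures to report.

Suspect the new isooctane figure. In these absorbents, FINE tends to exaggerate alkane γ∞ about tenfold, which understates uptake. Use the least costly level, BP-SVP-AM1, for hydrocarbons. Its γ∞ is typically closest but low, so uptake will look optimistic, and BP-TZVP worsens that bias. Retain FINE for alcohols such as isopropanol, and for ketones and ethers. This pattern has not held in every lab, so confirm it against measurements with the same anion. Run all three levels and give each family the one with the lowest root mean square of ln(predicted/measured).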